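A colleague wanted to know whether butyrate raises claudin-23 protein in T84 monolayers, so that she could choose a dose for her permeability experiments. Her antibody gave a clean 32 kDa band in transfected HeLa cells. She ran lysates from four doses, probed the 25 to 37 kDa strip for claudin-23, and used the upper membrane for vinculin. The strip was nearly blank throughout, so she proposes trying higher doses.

Claudins assemble with one another, and some assemblies survive SDS-PAGE. Native claudin-23 in T84 cells can run near 130 kDa, probably as an oligomer, so her strip may have excluded it. The HeLa control cannot establish where the native protein runs.

Before changing doses, she should probe an uncut membrane carrying T84 lysates from a non-silencing control and two independent knockdowns. Bands that weaken with both knockdowns are the ones to quantify across doses, whatever their mass. The 130 kDa precedent is narrow, so these lanes must confirm it.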